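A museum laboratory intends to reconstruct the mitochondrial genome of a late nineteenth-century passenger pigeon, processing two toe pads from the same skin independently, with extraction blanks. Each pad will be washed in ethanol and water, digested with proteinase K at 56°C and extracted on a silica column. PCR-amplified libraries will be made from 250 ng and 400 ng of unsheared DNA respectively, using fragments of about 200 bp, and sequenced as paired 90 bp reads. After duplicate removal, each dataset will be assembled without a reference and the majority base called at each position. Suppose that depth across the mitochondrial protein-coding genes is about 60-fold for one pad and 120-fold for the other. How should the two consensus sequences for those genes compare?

Both pads come from one bird, so their consensus sequences can differ only if an error or a second sequence wins the vote at some position.

Cytosine deamination is the obvious candidate, producing C-to-T and G-to-A changes. In a skin of this age, rough rates are a few percent at fragment ends and below 1% internally. At 60-fold depth, that means typically zero to two damaged reads at a site, against about thirty needed to overturn it. Even a pessimistic 10% would give only about six. Because lesions arise independently and duplicates are removed, the chance of a false majority anywhere in roughly 11,400 coding bases is negligible at such depths.

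That argument would fail if the libraries ran out of original molecules. However, 250 ng of 200 bp DNA contains about a trillion fragments. Even if only 0.01% were mitochondrial and 1% of those survived size selection and library preparation, about a million would remain. Sixty-fold coverage of a 17 kb genome requires only about 6,000 read pairs, so neither input is limiting.

Nuclear copies of mitochondrial genes could supply a consistent alternative sequence, but each typically occurs once or twice per cell, against tens to hundreds of mitochondrial genomes. Shotgun libraries give them no primer-driven advantage, so they should remain a small minority. The paired 90 bp reads also provide ample overlap for assembling these essentially non-repetitive genes.

The two consensus sequences should be identical, or very nearly so, across the protein-coding genes. The twofold difference in depth should have no practical effect, because both datasets are well beyond what majority calling needs. Any isolated disagreement would most likely mark a local coverage dip or near-balanced heteroplasmy and could be inspected in the reads.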